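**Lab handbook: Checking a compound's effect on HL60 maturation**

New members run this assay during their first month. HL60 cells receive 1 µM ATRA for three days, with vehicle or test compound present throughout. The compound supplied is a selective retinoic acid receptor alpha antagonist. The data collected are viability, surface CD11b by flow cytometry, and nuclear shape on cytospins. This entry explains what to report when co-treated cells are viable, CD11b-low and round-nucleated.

Surface staining detects CD11b only after vesicles have delivered it to the membrane, a process that depends on prenylated proteins. The prenylation inhibitor L-778,123 can suppress both staining and lobulation in differentiating cells, so it calls for mRNA measurements and a washout. Here the compound antagonizes the receptor through which ATRA starts the transcriptional program, and it does not target prenylation or trafficking. The standard reading applies.

1. Include untreated, antagonist-only, ATRA-vehicle and combination cultures, so that each agent's effect is visible.
2. Gate on live single cells, because dead cells bind antibody nonspecifically.
3. Confirm that ATRA with vehicle raises CD11b, since inhibition can only be judged against successful induction.
4. Compare the percentage of positive cells and median fluorescence across independent experiments, to separate the effect from daily variation.
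5. Score the cytospins blind, because lobe counting is subjective.
6. Report reproducibly low CD11b with immature nuclei as inhibited differentiation. No RT-qPCR or washout is needed, because these readouts reflect the cells' state with this compound.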